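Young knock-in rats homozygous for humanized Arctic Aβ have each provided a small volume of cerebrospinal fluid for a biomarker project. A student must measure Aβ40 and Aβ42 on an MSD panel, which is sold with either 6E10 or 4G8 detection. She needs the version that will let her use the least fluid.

1. Does the mutation's position inside the 4G8 epitope settle her choice?

No. Binding may persist, and background and accessibility matter too. Limited evidence even favors 4G8 in young Arctic mouse brain, though rat fluid needs its own check.

2. How should she decide?

She should titrate one fluid pool on both kits, choosing for each peptide the one quantifiable at the highest dilution with good linearity and spike recovery.

3. Will the winner give true concentrations?

It may still read Arctic peptide low, so absolute values require synthetic Arctic calibrators.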